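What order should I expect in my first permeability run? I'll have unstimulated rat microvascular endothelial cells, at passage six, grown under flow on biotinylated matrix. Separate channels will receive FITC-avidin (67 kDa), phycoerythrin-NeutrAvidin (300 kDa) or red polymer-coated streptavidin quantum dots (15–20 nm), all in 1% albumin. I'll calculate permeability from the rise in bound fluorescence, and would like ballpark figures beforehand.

Your list invites sorting from smallest to largest, but the last item also has a different exterior from the others. Bulk determines how easily something fits through a given opening, while its surface can determine which ways across are available at all. When those differ, the biggest needn't come last.

Your two proteins pass between cells, so the heavier should be slower. Where the dots fall can't be deduced from their diameter. As it happens, they appear to go through the cells, using far more of the monolayer's area. The polymer may be responsible, but that hasn't been established. If you expected them to be nearly excluded, you'd probably mistake a normal run for a torn monolayer.

So apply the size rule only to tracers with a route in common, and expect dots first, avidin second and phycoerythrin-NeutrAvidin last. In units of 10⁻⁶ cm/s, think of roughly 11, 3 and 1, which puts the dots about fourfold above the albumin-sized protein. Those figures rest on a single dot formulation, and yours may differ.

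Record cell outlines and nuclei as well. Dots should give a diffuse signal with dark nuclei, while the proteins should mark junctions once you finish with 10 nM platelet-activating factor. Dots lodged in thin cytoplasm would spare nuclei too, so call their value apparent until you've removed the cells and seen whether the signal stays on the matrix.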